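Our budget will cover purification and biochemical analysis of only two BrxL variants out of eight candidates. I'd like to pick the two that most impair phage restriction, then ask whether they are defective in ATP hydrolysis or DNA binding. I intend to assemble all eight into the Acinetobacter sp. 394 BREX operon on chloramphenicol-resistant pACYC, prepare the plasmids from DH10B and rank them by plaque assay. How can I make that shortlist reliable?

Lost restriction looks the same on a plate whether it comes from your substitution or from an accidental mutation elsewhere in the operon. DH10B can return these assemblies with such mutations in virtually all clones. Your two worst performers could then encode perfectly functional BrxL, and you would spend the budget seeking a biochemical explanation for damage in another gene.

The main change is to recover the assemblies directly in ER2683, a host that keeps the system active and gives intact clones. Confirm each substitution in a brxL-only plasmid, then amplify that gene and two overlapping fragments covering the rest of the operon plasmid. Gel-purify the three products, join them by Gibson assembly and plate the ER2683 transformants on 25 µg/mL chloramphenicol. Obtain complete plasmid sequences for several colonies of each candidate, and freeze correct ones in that same strain.

Next, titre phage on at least three independent cultures per variant, including wild-type, empty-vector and brxL-deletion controls. Divide the empty-vector titre by each variant's titre to get fold protection. Purify the two least protective variants whose plasmids differ from wild type only by the intended change.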